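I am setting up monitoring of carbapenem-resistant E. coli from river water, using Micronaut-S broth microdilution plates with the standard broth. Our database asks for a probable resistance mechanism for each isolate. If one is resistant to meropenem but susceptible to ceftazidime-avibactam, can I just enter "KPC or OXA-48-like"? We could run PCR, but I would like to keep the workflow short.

Run PCR on every carbapenem-resistant isolate before entering a mechanism, covering NDM, VIM and IMP as well as your two candidates. Those three are metallo-β-lactamases. Avibactam does not block them, yet some VIM-producing Enterobacterales read susceptible on Micronaut-S. Any such isolate in your river would be mislabeled.

For positives, distrust the susceptible reading and check that the enzyme works, since some genes are broken. Make tryptic soy broth suspensions with and without 5 mM EDTA, and incubate each with a 10 µg meropenem disk for four hours. Move the disks onto E. coli ATCC 25922 for 18 hours. A small or absent zone that EDTA enlarges by at least 5 mm indicates a working metalloenzyme.

To explore zinc's contribution, repeat those isolates' MICs without added zinc sulfate and at several doses spanning 0.0682 to 0.1706 mM, with replicates, control strains and growth controls.

*"Can I count on the zinc working? What if the MIC stays low?"*

It reveals resistance in most missed producers on Micronaut-S, but some stay susceptible, and it is unvalidated for routine reports. If gene and activity tests are positive, enter the metallo-β-lactamase regardless.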